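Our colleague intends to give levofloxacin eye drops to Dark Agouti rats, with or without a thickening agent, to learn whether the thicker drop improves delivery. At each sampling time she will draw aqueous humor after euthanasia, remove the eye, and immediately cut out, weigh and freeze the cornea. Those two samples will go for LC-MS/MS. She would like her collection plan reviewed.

Go ahead with fresh dissection as planned. A melanin-binding drug in a pigmented eye calls for brief formalin fixation when the retina must be measured apart from the pigment epithelium and choroid, since fragments of those layers inflate its value. Her samples are cornea and aqueous, so she never has to make that separation. Fixation would offer her nothing, and it can substantially lower corneal readings. She should draw the fluid, freeze the unfixed corneas and compare the two drops on those concentrations.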